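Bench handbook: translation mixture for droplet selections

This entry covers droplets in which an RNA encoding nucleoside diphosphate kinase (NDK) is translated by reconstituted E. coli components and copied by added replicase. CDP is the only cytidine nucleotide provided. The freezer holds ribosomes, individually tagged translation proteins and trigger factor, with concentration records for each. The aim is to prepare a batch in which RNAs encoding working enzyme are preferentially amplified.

1. Omit both NDK and trigger factor. This dispensable chaperone can carry host NDK through stringent repurification, letting inactive genes replicate too.
2. Purify the remaining tagged proteins on two successive affinity columns, starting with high-salt, nonionic detergent washes. Even trace impurities can supply CTP.
3. Wash ribosomes twice with 0.33 M KCl and 1% Triton X-100, then exchange into low salt. They can also carry NDK.
4. Confirm that replication responds to NDK mRNA, and check yield. Cleaning can reduce translation, so reserve less purified mixture for expression gels.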